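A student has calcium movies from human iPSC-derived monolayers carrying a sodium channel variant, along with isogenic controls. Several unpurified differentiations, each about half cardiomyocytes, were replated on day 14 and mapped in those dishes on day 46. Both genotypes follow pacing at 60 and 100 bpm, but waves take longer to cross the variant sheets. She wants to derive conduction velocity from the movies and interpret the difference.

A hasty calculation would divide the distance between any two points by their activation delay. That overestimates speed whenever the points lie obliquely to the direction of travel, so the calculation should start from how the wave arrives.

Each cell excites its neighbours, and calcium rises shortly afterwards. A movie therefore gives an arrival time T(x, y) at each pixel. A front moving at speed v covers a small distance ds in time dT = ds/v. The steepest slope of T is thus 1/v, which leads to these steps.

1. Convert pixels to millimetres and frames to milliseconds.
2. For each paced beat, assign T as the time when the upstroke reaches half its amplitude.
3. Exclude the stimulus site, dish edges and pixels with inadequate signal.
4. Fit T = ax + by + c over small neighbourhoods.
5. Calculate v = 1/√(a² + b²). Multiply values in mm/ms by 100 to obtain cm/s.
6. Take the median for each sheet, averaging over several beats.
7. Compare genotypes at the same pacing rate and temperature, treating independent differentiations as replicates.

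Because v depends on connections as well as excitability, preparation also enters the interpretation. Unpurified cultures dissociated after roughly day 20 can reassemble as poorly joined clusters, producing slowing that resembles disease. That boundary is approximate, and it concerns the age at which the cells were lifted.

These cells were lifted on day 14 and then spent 32 days on their final surface, comfortably more than the 10 days allowed for recovery. Their age of 46 days at recording does not raise that concern, and the schedule needs no change.

She can run the ordinary comparison. If the lower velocity holds across differentiations, she should report slower conduction in the variant line.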